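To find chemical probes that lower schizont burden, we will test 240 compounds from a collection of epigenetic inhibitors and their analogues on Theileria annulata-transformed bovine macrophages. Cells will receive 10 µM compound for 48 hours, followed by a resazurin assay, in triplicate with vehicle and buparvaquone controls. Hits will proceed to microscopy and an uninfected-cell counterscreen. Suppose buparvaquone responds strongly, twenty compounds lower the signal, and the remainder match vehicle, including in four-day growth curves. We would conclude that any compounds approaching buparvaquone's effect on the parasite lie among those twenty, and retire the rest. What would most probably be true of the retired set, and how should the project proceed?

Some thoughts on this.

Resazurin mainly reports the number and metabolism of host cells, whereas the goal is fewer parasites per cell. Using one for the other seems reasonable because Theileria maintains the transformed state, and killing it with buparvaquone stops host proliferation. The issue is whether every substantial fall in burden must do the same.

Slow action could hide a compound at 48 hours, but normal four-day growth makes a modest delay less likely. Dye interference is also an unlikely explanation for the negatives if those curves rest on cell counts. Host toxicity will probably explain many of the twenty hits, but the counterscreen addresses that.

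The remaining risk is the relationship between burden and growth. A schizont contains many nuclei, and there is little reason to assume that all are needed to sustain host signalling. A smaller, living schizont could keep its host dividing normally. Buparvaquone poisons parasite respiration, so it can halt that signalling while considerable parasite material remains. Its strong response therefore shows that the assay detects loss of parasite function, without showing that it detects a comparable reduction in nuclear number. An epigenetic inhibitor that slows parasite replication or promotes partial host clearance could match its effect on burden yet look like vehicle. The growth curves share this blind spot, and such a compound would be an especially useful probe.

Most retired compounds are probably inactive, but there is a substantial chance that one or a few lower burden about as much as buparvaquone does. The set should not be retired on these data. Make microscopy the primary screen for all 240 at 48 hours, counting parasite nuclei per host cell with a DNA stain and a schizont marker against the same controls. Resazurin then serves to identify which of the burden-lowering compounds spare the host.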